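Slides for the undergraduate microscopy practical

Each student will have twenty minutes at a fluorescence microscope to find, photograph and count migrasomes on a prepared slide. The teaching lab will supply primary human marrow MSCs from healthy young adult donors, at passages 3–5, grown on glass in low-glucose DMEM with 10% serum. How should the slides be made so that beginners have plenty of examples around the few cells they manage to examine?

The coating is the key choice. The familiar fibronectin gives students less to find, because one day after seeding, poly-L-lysine leaves more migrasomes per cell than it does. Laminins, collagen IV and bare glass also fall short.

1. Prepare coverslips with poly-L-lysine at 5 µg/cm². For the rehearsal, add fibronectin coverslips at 5 µg/cm² as a reference.
2. Fix after about 24 hours. Resist allowing extra days, which on fibronectin means fewer migrasomes per cell and more loose ones. The best interval for poly-L-lysine is unsettled.
3. Apply fluorescent wheat germ agglutinin, which lets students see the fibres and the swellings along them, at junctions and at ends.
4. Check TSPAN4 staining, with fibronectin as the positive control, to be sure those swellings are migrasomes.
5. Before term, count no fewer than 50 cells per coating and repeat with another culture, to verify the benefit in your stock.

Demonstrations of migration trails, chemoattraction or uptake still belong on fibronectin. Make the counting slides on poly-L-lysine as long as it comes out ahead in rehearsal.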